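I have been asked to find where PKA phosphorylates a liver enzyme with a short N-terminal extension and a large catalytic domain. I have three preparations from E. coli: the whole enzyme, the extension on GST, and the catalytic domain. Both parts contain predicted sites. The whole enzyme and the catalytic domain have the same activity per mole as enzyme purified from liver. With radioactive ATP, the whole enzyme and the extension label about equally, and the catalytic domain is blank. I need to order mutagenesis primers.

Can I believe the blank lane? A domain made in bacteria can misfold and hide a site that a shorter piece would present well. If I had a poorly soluble domain of unknown folding, I would test nested pieces around its predicted sites before setting it aside.

But this domain is as active as the liver enzyme, so the bulk of it is folded. The whole enzyme is fully active too, which gives me a proper substrate with any distant docking sites in place. Cutting up the domain could simply expose residues that PKA never normally reaches. I will follow the labeling to the extension.

First, I will mark the extension's predicted sites and check their conservation. I will order primers to change each to alanine in the whole enzyme, singly and all together.

Second, I will purify the mutants alongside the wild type and measure their catalytic activity, so that I do not mistake a damaged protein for a lost site.

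Third, I will run a labeling time course with the PKA catalytic subunit, including kinase-dead and no-substrate reactions. GST alone will accompany any repeat of the fusion. I will subtract background and divide each signal by the moles of substrate loaded.

Fourth, I will see which substitutions remove the label and confirm those residues by mass spectrometry of the phosphorylated wild type. If the combined mutant still labels, the same analysis should help locate the remainder.

Finally, I will look for the phosphopeptide in enzyme from liver cells. If we then want its function, I will compare wild-type, alanine and glutamate versions in cells lacking the enzyme.

The existing domain boundaries will do, and the primers for the extension can be ordered today.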